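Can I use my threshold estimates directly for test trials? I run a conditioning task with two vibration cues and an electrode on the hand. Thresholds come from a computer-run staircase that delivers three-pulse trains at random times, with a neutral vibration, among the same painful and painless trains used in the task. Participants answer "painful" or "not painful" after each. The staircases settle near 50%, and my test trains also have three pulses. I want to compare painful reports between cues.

Use the staircase current unchanged, with the same three-pulse train for both cues. A downward correction is called for when people set their own current, because a controlled, anticipated shock can hurt more once it is imposed among painful trials. Your thresholds were already measured with imposed, unpredictable shocks in that same mixture, so that mismatch is absent. Lowering the current would just risk making the tests mostly painless.

Check for ordinary drift between blocks, and calculate each participant's difference in proportion painful between the two cues.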